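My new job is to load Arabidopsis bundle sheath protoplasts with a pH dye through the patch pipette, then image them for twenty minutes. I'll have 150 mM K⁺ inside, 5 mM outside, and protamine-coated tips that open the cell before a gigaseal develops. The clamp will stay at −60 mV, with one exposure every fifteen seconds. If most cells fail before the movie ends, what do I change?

Since this is an imaging experiment, I've let the electrical setting come along unexamined from ordinary, tightly sealed recordings. Background settings act on a sample all the time, whether or not they interest me. When every sample gets the same one, any harm it does is easily blamed on something more conspicuous.

I would naturally blame the dye or the lamp, and give up signal by cutting both. But these protoplasts, when opened without a prior gigaseal, often respond to a sustained negative voltage with an inward current that builds until they are lost. That's an unexplained observation from one group, but it fits my conditions, and logging the current should show whether my failures follow that course.

So my first change will be a command of 0 mV from before the pipette touches. It leaves K⁺ channels open, yet the current usually dwindles to a stable value within ten minutes. I'll wait for that, verify resistance and access with small steps, and start the movie. I'll stay at zero between any test pulses and report the pH as measured under that hold.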